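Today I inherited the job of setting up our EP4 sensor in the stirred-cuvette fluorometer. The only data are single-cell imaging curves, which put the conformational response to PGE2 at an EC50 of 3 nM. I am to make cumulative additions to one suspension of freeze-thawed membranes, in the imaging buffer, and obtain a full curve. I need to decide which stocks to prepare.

My stocks must cover a midpoint near 30 to 90 nM. Although this readout has no amplification, I cannot borrow the imaging EC50, because prostanoid receptors often bind agonist 10 to 30 times more weakly in fragments, even with the buffer unchanged. A titration built around 3 nM could end while still climbing.

I will make eight half-log additions, reaching cumulative concentrations from 1 nM to 3 µM, and verify the plateau. Since the evidence across laboratories is inconsistent, I will also titrate a cuvette of intact cells to see whether ours shifts.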